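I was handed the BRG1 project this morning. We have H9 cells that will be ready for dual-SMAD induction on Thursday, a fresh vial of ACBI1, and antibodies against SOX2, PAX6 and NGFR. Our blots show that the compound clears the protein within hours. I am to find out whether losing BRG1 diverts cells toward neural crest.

Dosing has to begin on Wednesday, with 0.5 µM ACBI1 in pluripotency medium. Waiting until Thursday could erase the crest phenotype, perhaps because leftover protein or its chromatin effects outlast the first signals. At induction I will check that BRG1 is gone and OCT4 and NANOG remain, then redose daily through day 9 alongside DMSO.

To locate the window, I will start one series on days 0–3 and wash a second, pretreated series out on days 0–3. The schedule comes from a single line, so scoring NGFR-positive, SOX2/PAX6-negative cells across both series will test it here.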